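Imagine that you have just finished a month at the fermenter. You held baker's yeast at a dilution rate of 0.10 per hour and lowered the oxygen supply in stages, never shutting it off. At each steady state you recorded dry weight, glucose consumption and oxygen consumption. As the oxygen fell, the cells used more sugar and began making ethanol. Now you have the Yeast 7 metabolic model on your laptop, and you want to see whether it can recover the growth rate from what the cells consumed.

What should a good model give you? It should give 0.10 at every stage, because growth equals dilution rate at steady state. Supply only glucose uptake, and it will predict ever faster growth as sugar consumption climbs. So your first step is to fix both measured rates, as negative fluxes, on r_1714 for glucose and r_1992 for oxygen.

You might think that settles it, but an optimizer uses every reaction it is offered. Yeast 7 offers r_1117, a mitochondrial aspartate transport step attributed to Agc1. That protein is documented to transport glutamate and to exchange aspartate for glutamate. The step as modeled has no known support, and it completes a loop that probably provides energy without respiration. When glucose uptake is high relative to oxygen uptake, your simulated cells grow too fast.

Your second step, and the one to underline, is therefore `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. Apply it at every stage, and keep the real exchanger intact.

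Third, maximize growth with the reaction open and then closed, and graph prediction minus measurement against the glucose-to-oxygen ratio. You want the right end to come down while the good predictions stay put.

Suppose the right end is still high. Should you raise ATP maintenance? That would charge every culture for a fault that shows in only some. Instead, as your fourth step, take the worst stage, pin growth at its optimum, and minimize total absolute flux. This is parsimonious flux balance analysis. Idle cycles vanish, so the survivors are probably helping growth. You spot them by internal fluxes that dwarf substrate uptake and by oddly large exchanges.

Fifth, read what each protein in the loop is known to do. Close unsupported reactions singly, recalculating all stages each time.

Maintenance tuning and rescaling come last. Judge them here by residuals, since your measured growth is constant. When growth rates vary, check slope as well as correlation.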